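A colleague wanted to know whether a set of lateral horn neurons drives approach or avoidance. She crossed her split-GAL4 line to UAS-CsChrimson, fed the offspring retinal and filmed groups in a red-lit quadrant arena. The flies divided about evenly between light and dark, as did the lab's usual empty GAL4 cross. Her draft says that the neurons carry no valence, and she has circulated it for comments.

Most people would start by comparing the score with zero, as she has. However, empty split-GAL4 flies carrying the effector can consistently favor red light even when empty GAL4 flies do not. Against such a baseline, her even split would mean avoidance. How widely this attraction occurs is uncertain, so she should cross empty split-GAL4 to the same CsChrimson stock and interleave it with her line under identical rearing, retinal and lighting. The draft should then report her line's mean preference index minus that control's, with a confidence interval.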